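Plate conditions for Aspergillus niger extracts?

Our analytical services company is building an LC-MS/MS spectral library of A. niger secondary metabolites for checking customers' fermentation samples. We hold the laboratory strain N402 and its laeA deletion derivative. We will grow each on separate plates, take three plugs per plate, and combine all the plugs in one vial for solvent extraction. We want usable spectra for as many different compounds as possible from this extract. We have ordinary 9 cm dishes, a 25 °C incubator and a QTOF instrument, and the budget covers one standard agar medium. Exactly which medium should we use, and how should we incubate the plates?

Everything ends up in one vial, so what counts is how many compounds either strain makes in enough quantity to fragment well. That points me towards a rich medium. Minimal agar would give a cleaner background but fewer strong peaks. Czapek yeast autolysate is a reasonable candidate, but yeast extract sucrose agar generally supports heavier growth and abundant, varied metabolites, which matters with so few plugs.

The strains differ in more than their regulation of biosynthetic clusters. Losing laeA also impairs acid production and can alter sporulation, so the colonies may sit at different pH values and developmental stages. That would complicate a comparison, but I am not attributing anything to genotype, and different chemistry helps me. Buffering would only remove some of that variety. Pooling dilutes a compound unique to one strain about twofold, which should cost only the marginal peaks on a QTOF.

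What could hold back both strains at once? Yeast extract varies in mineral content, but the usual magnesium and trace metal supplements cover that. Sealed dishes would restrict oxygen and accumulate carbon dioxide, so ordinary loose lids are right. Harvesting at three days would miss late and spore-associated products, whereas a week gives mature centres and younger margins that three plugs can span. Light shifts some pathways, but I see no reason to expect a net gain over darkness.

Both strains also share one ancestry, so some compounds from customers' strains will be absent whatever I pour. That limits the library without changing the choice. Sucrose mostly elutes near the void, and medium peptides are unlikely to crowd out the major fungal products in an organic extract.

Use YES agar containing, per litre, 20 g yeast extract, 150 g sucrose, 20 g agar, 0.5 g MgSO₄·7H₂O, 10 mg ZnSO₄·7H₂O and 5 mg CuSO₄·5H₂O. Inoculate each strain at three points on its own plates and incubate unsealed, in darkness, at 25 °C for seven days. Pool centre, middle and edge plugs. I am fairly confident this is the best single-medium choice.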